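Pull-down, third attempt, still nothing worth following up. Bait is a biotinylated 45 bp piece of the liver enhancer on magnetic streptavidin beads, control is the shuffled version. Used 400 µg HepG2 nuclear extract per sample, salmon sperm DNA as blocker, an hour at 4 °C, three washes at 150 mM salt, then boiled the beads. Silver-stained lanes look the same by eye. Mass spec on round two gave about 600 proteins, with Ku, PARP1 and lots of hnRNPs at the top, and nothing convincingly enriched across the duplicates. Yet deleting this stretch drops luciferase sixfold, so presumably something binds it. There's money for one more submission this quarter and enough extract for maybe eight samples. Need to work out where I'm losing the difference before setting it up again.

Most likely, background is burying my factor. Ku and PARP1 bind DNA ends, and boiling releases everything. Identical silver stains can't exclude a scarce factor.

1. I'll scan both baits for motifs, since shuffling can recreate sites, and preferably use a small mutation that kills luciferase as the control.
2. I'll preclear on control DNA beads, then add poly(dI-dC) at 50 µg/mL and tenfold excess free control duplex to absorb end binders.
3. I'll release the DNA with nuclease instead of boiling.

Two samples go to a pilot, blotting input, unbound and eluate for a predicted factor. If it never binds, I'll reduce competitor, and if it washes off, I'll shorten the washes. With enrichment, the other six become triplicates for TMT quantification. Otherwise, I'll hold the submission and map the site by EMSA.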